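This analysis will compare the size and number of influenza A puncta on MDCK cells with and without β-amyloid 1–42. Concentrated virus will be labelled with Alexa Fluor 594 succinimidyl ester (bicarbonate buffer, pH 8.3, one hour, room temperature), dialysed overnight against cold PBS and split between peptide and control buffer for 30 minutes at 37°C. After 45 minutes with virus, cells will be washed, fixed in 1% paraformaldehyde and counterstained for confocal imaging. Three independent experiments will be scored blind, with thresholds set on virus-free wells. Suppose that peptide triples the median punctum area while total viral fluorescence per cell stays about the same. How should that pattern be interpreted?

One thing to consider is whether labelling leaves the virus able to bind normally. The ester modifies lysines on haemagglutinin, and very heavy labelling could weaken attachment. However, an hour at pH 8.3 followed by cold dialysis is mild, and virions bind through many haemagglutinins at once, so they tolerate partial modification. Both arms also come from one labelled stock. To create your pattern, damage would have to be severe enough for binding to become mostly abnormal, which is unlikely when control cells retain clear viral puncta after washing.

Leftover dye could in principle label amyloid aggregates and make large, virus-free spots. But the ester hydrolyses during the reaction and overnight wait, and dialysis removes most free dye before peptide is added. Substantial extra labelling would also tend to raise total fluorescence, which you don't see.

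I would interpret the pattern as β-amyloid gathering about the same amount of cell-associated virus into larger clusters, most likely by aggregating virions during the preincubation. Your counts should show correspondingly fewer puncta, each with more integrated fluorescence. There is no sign of a substantial change in the overall amount of virus retained by the cells.

Single virions are smaller than the confocal resolution limit, so tripled area does not mean exactly three times as many virions per punctum; integrated intensity is the better guide to that. The result supports aggregation, while leaving open whether the clustered virus is internalized normally or is less infectious.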